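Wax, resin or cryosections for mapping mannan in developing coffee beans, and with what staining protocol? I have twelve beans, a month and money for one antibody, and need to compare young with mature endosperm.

I'd use LR White resin and LM21, a rat antibody to heteromannan. Resin supports both soft young and hard mature endosperm. Wax tends to tear mature beans, while cryosections are quicker but damage watery young tissue, so choose them only if you lack an ultramicrotome.

Use five beans per stage and two for practice. Fix 1 mm pieces overnight at 4°C in 4% paraformaldehyde, starting under vacuum. Dehydrate through ethanol, infiltrate for a week, and cure in sealed gelatin capsules at 55 to 60°C for 24 to 48 hours. Cut 1 µm sections onto coated slides.

Block for 30 minutes in PBS with 3% BSA, apply LM21 at 1:10 for 90 minutes, and wash three times. Follow with fluorescent anti-rat secondary at 1:200 for an hour, wash, and counterstain with Calcofluor. Borrow the secondary if necessary. Put both stages on each slide, fix the exposure, and include a control without primary, because coffee autofluoresces.

Pectin and acetylation can hide mannan differently at each stage, so also treat neighboring sections with 0.1 M sodium carbonate, then pectate lyase at 10 µg/mL in CAPS buffer with 2 mM calcium, pH 10, for two hours each.

Allow two weeks for embedding and cutting, one for labeling and one for repeats.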